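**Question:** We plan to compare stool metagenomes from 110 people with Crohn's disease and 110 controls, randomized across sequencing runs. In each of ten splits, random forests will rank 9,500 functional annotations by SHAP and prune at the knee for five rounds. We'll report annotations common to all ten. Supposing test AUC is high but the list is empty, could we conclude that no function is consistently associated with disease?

**Best answer:** A high AUC usually raises fears of a run effect, but your randomization deals with that.

Look instead at the requirement to clear a cutoff ten times running. When many candidates carry overlapping information, small changes in the sample reshuffle their ranks, and one miss is fatal. Prediction hardly suffers, because a substitute takes each vacant place.

Your correlated annotations could trade places around the SHAP knee until none is common to all splits. You would then report absent biology when you had only unstable rankings.

So no. The importance metric can decide whether anything survives, even at similar accuracy, and averaged Gini importance can retain a unanimous list where SHAP leaves none. Labs' results are mixed, so check on your own ten splits. Fit 20 forests in each, with different seeds and validation subsets, average their normalized Gini vectors, cut at the knee, and compare selection frequencies with SHAP's. Save every round, too. If patients separate easily from controls, a few annotations can sustain AUC while informative ones are pruned, so inspect the earlier lists whenever the best-scoring round leaves very few.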